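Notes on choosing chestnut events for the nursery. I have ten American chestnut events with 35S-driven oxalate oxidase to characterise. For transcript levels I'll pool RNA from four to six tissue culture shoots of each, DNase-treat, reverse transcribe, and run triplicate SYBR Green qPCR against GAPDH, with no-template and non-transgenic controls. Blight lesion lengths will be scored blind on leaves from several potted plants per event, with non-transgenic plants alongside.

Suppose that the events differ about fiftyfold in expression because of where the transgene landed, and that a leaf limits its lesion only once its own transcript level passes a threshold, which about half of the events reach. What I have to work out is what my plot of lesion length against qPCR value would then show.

Your two axes come from different material, so the main question is whether expression in cultured shoots predicts expression in potted leaves. Both 35S activity and GAPDH levels can shift with development and growing conditions. A shift shared by all events would only move the apparent threshold. Scrambling the plot would take event-specific changes comparable to the gaps between your high and low expressers. Because insertion sites stay the same and 35S is broadly active in both tissues, I would expect differences of roughly two- or threefold, small against a fiftyfold range. Silencing could produce an outlier, but is unlikely to reorder the whole set.

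Pooling also hides variation among shoots, but they are clones, so their average is a reasonable measure of each event. Leaves from a borderline event may fall on either side of the threshold, giving an intermediate mean.

You should therefore see a slightly blurred downward step, clearest with expression on a log axis. About five low expressers will have lesions near the non-transgenic length, and about five high expressers will have short lesions, with little further improvement at higher expression. Choose events comfortably beyond the step, and treat its position as an approximate cutoff in shoot qPCR units.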